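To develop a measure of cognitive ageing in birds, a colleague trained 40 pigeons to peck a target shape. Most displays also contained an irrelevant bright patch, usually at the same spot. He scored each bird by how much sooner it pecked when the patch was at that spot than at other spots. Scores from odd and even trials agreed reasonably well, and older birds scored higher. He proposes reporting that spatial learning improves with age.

Older pigeons might just be more distracted by the patch, giving them more delay to overcome. He should retrieve the patch-free trials and measure capture as unusual-spot minus patch-free latency, reserving separate unusual-spot trials for each score. If partialling out capture removes the age correlation, he cannot credit learning specifically.

The odd-even agreement could also depend on a few exceptional birds. He should identify bivariate outliers on that scatterplot using robust distances, then report reliability and the age correlations with and without them. These concerns come from human data, so their size in pigeons needs checking.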